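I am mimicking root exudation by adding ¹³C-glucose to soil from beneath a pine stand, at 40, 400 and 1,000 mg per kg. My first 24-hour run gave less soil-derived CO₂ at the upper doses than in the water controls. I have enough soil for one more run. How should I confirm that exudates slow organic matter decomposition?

Most people would repeat the gas measurements, but microbes living on glucose may respire less native carbon while digesting more organic matter for nitrogen. Pair your rerun with ¹⁵N pool dilution.

Give matched jars of every treatment about 3 mg N/kg as 99 atom% ¹⁵NH₄Cl. In KCl extracts taken at 0, 4 and 24 hours, determine ammonium-N (M) and its ¹⁵N atom% excess (E). Gross mineralisation over interval t equals [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

If both fluxes drop below the controls, your claim gains support. If mineralisation rises while native respiration drops, report decoupling instead.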